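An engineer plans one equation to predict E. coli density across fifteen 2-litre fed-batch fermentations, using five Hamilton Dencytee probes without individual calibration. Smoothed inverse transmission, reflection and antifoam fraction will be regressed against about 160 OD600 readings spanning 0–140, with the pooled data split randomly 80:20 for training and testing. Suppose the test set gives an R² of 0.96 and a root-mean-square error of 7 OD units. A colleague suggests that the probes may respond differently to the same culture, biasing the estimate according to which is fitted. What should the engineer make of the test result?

Let's start with how large a probe effect could be. A 5% gain difference would give roughly 5 units at OD 100, while 20% would give 20. But our roughly 32 test readings should sample all five probes, so their disagreement is already included in the error of 7. Widespread large biases would not fit inside that figure, although one probe could be moderately off. Diluting dense cultures for reference readings plausibly contributes several units by itself.

We might also worry that training and test points share fermentations. With about 128 training readings and only a few coefficients, though, the equation has little capacity to memorise fifteen runs, so any optimism should be modest.

Transmission does lose sensitivity in dense broth, but reflection covers that region, and the test draws on the same range.

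We can therefore accept the shared equation for these five probes and this process, with a typical error of about 7 OD units, or 5% of the range. Probe differences are not an extra error to add, and the result gives no reason to require individual calibration. Plotting residuals by probe and density would show any remaining offset and whether the equation is precise enough early on, when 7 units matters most.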